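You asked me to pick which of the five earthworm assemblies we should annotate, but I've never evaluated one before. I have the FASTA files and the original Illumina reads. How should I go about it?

Run BUSCO, Merqury and QUAST on all five, and pick the most complete and accurate assembly that isn't shattered or inflated by duplicates. Use contiguity to break ties.

Start by counting 21-mers in your trimmed Illumina reads with meryl, and give the histogram to GenomeScope2 to estimate genome size and heterozygosity. Check your species' ploidy, since some earthworms are polyploid. QUAST then gives each assembly's length, gap content and N50, a measure of contiguity. Length should be reasonably close to the estimate.

BUSCO matters most for annotation because it checks for intact conserved genes. Use genome mode with the same metazoa dataset throughout, and hope for about 90% complete or better, with few fragmented and only a few percent duplicated. Differences of a point or two mean little.

Merqury compares each assembly with your read k-mers, giving completeness and an accuracy score, QV. Higher is better, and 40 means one error per 10,000 bases. Scores will look worse if the reads came from a different worm.

Be wary of the biggest assembly: extra length with high duplication usually means both haplotypes were kept. If it otherwise wins, run purge_dups and reassess.

In diploids with roughly 1% heterozygosity or more, fragmented short-read assemblies can lose real sequence while gaining redundant pieces too short to raise BUSCO duplication. Distrust any that shrink sharply between 200 bp and 1 kb contig cutoffs. Also map the reads back and call SNPs: lower depth and heterozygosity than expected suggest separately assembled alleles, while local excesses suggest collapsed copies.

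Finally, check your favourite with BlobToolKit for soil and symbiont bacteria. If two remain close and you have RNA-seq, choose the one to which more reads map uniquely.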